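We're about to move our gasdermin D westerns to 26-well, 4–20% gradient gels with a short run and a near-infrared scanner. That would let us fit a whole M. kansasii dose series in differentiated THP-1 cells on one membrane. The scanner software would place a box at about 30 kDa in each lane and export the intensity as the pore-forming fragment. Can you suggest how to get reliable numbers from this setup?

Find out what that box contains before you automate it. THP-1 cells infected with M. kansasii give two GSDMD bands within 30–32 kDa, each recognized by two different antibodies, and the pore-forming fragment corresponds only to the upper. That pattern may not carry over to your gradient gels, where a short run could merge the pair.

Start by reserving a well on each gel for differentiated THP-1 cells stimulated with LPS at 100 ng/mL for 4 hours, then nigericin at 20 µM for 30 minutes. As a check, run this standard with a few infected and matched uninfected lysates on both your new gel and a 12% Bis-Tris gel.

If the gradient gel shows one band where the Bis-Tris gel shows two, use Bis-Tris for the series. If it resolves both, give each a narrow box and identify them by alignment with the standard, whichever is on top. Export the aligned band as the canonical fragment and the other as unassigned, and note whether their sum gives a different dose response.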